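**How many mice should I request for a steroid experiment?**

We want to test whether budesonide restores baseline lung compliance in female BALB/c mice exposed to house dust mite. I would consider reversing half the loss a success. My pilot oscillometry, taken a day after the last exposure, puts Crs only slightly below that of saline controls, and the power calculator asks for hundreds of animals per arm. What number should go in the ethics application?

Change the endpoint before choosing a number. Oscillometry typically registers a deficit of around 3% in these mice, whereas a full-range loop from degassed lungs registers around 35%. Your small Crs difference therefore does not mean there is little to treat. A loop from 3 to 40 cmH₂O would barely help, at around 6%.

Run a fresh pilot within three days of the final exposure. After any oscillometry, give deeply anesthetized mice pure oxygen for about five minutes, then close the airway for another five. This is terminal. Ramp slowly to 40 cmH₂O, deflate to −10, and take C = ΔV/ΔP over a fixed deflation window near 3–7 cmH₂O. Rule out leaks and leftover gas.

Then request n ≈ 16[SD/(fΔ)]² per arm, where Δ is the pilot's deficit in C, SD is its between-mouse standard deviation, and f is the fraction reversed. If SD were 40% of Δ, your f of 0.5 would call for 11 mice. The typical deficits come from untreated animals in a single laboratory, so base the application on your own pilot.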